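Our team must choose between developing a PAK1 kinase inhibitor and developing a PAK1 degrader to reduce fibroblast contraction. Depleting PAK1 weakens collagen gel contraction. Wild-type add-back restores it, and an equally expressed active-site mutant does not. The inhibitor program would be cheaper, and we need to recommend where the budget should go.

The choice depends on whether contraction needs catalysis, so consider what produces a rescue. Let A be 1 when a variant is active, and B be 1 when its necessary conformation and interactions survive. Otherwise, each is 0.

If catalysis is required, rescue R = A × B. If it is dispensable, R = B.

Your mutant has A = 0 and R = 0. Both models allow this, because B might be 0, and blots do not measure B. Only A = 0 with R = 1 separates them. You therefore need several independent chances to remove A while preserving B, and mutations in one pocket may all damage B alike.

Accordingly, add a single substitution at a Cdc42/Rac contact in the regulatory domain, plus the complete regulatory region without the kinase. Match expression in depleted cells and tabulate kinase activity against contraction. Measure activity carefully, since regulatory substitutions can also activate PAK1.

Any verified inactive rescuer favors the degrader, especially a fragment that works in knockout cells. Uniform failure favors the inhibitor provisionally, so try existing selective inhibitors before committing.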